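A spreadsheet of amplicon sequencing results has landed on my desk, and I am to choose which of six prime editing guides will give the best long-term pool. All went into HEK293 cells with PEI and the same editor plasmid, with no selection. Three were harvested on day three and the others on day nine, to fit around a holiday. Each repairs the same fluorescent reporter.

Ranking by percent edited reads is the natural move, but it would favor the early harvests. Sequencing samples whichever cells remain, and after roughly 72 hours edited cells tend to lose ground in these cultures. The edit needn't revert or impair growth. A heavy dose of PEI and DNA is the suspected cause, and one division's delay can cut a modest fraction almost in half.

Support for this is limited, so I'll rerun all six together, harvesting on days three, six, nine and onward until stable. I'll rank on a shared late day and list each late-to-early ratio.

To separate fitness from toxicity, I'll sort bright and dark cells, wait for recovery, and set up 1:1 bright-to-dark and bright-to-parental cocultures. Unchanged read fractions across twelve days, while the transfected wells fall, would point to delivery.

For production I'll try a less toxic reagent, then a selectable piggyBac editor if necessary. That construct gets CAG, because CMV can disappoint once integrated. If it edits poorly after a week's selection, I'll blot for the editor before rejecting any guide.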